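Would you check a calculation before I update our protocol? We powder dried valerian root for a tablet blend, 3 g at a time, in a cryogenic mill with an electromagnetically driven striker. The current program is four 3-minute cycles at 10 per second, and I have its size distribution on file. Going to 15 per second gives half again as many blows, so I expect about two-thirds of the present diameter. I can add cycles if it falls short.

That estimate could be wrong even in its direction. Counting blows assumes that each remains equally effective, yet size in these mills can follow a U-shaped curve with rate. Moving to 15 might double your diameter, and additional cycles are unlikely to undo such a loss. Here is what I would do before editing the protocol.

1. Hold the load at 3 g and keep your present timing, with a 5-minute precool and a minute of cooling between cycles. Mill new root at 8, 10, 12 and 15 per second.
2. For each distribution, divide every bin's volume fraction by its diameter, add the results and take the reciprocal. This is D[3,2]. Favor the smallest value, checking that the 90th-percentile diameter is also acceptable.
3. With that rate fixed, explore cycles lasting 1 to 5 minutes and stop where the curve flattens.
4. Replicate the preferred rate and its nearest alternatives in separate grinds.

The evidence behind this pattern is narrow, so let your valerian decide, and compare rates again after any change of vial, fill or material.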